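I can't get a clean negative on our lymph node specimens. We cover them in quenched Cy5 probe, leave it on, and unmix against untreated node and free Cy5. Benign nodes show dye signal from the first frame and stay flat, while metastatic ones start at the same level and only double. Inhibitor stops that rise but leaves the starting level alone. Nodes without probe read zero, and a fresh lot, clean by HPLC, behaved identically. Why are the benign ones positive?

You're most likely seeing intact probe. Quenching is never complete, and your library has no entry for the residual emission, so unmixing assigns it to free Cy5. Because you leave the probe on, even a small leak gives a substantial floor. That fits a signal that is immediate, flat, inhibitor-resistant and unchanged with a clean lot. Your benign nodes look negative for activity, and the rise in the metastatic ones is your real readout.

To check, image probe in buffer alone at the same concentration, liquid depth and settings. Beside it, put probe with a few percent albumin, probe on an inhibitor-treated node, and fully digested probe. If buffer alone gives roughly your starting level, you have the answer, allowing for tissue scattering. If the albumin or node is much brighter, binding to protein or lipid may also be loosening the quenching. The ratio of digested to intact probe tells you the best raw contrast available.

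Intact probe can have a shifted spectrum, so try unmixing it separately. Replace free Cy5 with two references taken on tissue: intact probe on a benign node immediately after application, and activated probe on a metastatic node at its peak. Subtract each node's autofluorescence, then quantify only the activated component. Your probe may not shift enough, so check that the peak-normalized spectra differ by more than replicates do, and that other benign nodes fall in the intact channel.

If they won't separate, keep one dye spectrum and subtract each node's first frame, or fit the early slope pixel by pixel. You can do this on your existing data. Either way, set a cutoff from the benign nodes, say their mean slope plus three standard deviations, then test it against histology on new specimens. Maps will catch small deposits that whole-node averages dilute.

On the next run, try threefold and tenfold less probe in a thin, measured layer, and choose by rise relative to background, since cleavage may slow too. Keep the nodes still and humidified, because drying and pooling create false slopes that first-frame subtraction can't remove.

If you still need a darker negative image, try three brief buffer rinses after incubation, checking that the cleaved dye stays put. If it washes out, consider a better-quenched probe or one that binds its target covalently.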